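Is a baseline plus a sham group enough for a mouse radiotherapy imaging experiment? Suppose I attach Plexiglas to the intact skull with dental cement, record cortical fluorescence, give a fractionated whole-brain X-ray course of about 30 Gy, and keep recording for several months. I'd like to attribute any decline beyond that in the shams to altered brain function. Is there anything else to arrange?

Best answer: You also need to know that the view stays the same. X-ray treatment can worsen the optics of an implanted window, though the case rests on anecdote. Since sham windows get no dose, an excess decline could come from either the window or the brain.

Signal strength alone won't separate them. Even with windows fitted after treatment, expect delta-band calcium power at three months to be roughly a third of that in younger, untreated mice, with age possibly explaining some of the gap.

If you need a baseline, or recordings during or right after the course, test your preparation:

1. Put windows on a few mice of equal age. Document visible clarity, reflectance and vessel sharpness with the lamp and camera settings locked.
2. Take half through the entire radiation schedule and half through sham sessions, anesthetizing them alike.
3. Repeat those measurements for as long as the real experiment would last.

Otherwise, randomize age-matched animals, treat them and implant afterwards. This makes monthly imaging through three months feasible, without being a demonstrated best option. The ideal wait before surgery is unsettled, but allow recovery and a week's acclimation before awake sessions. Match animal and window ages, and check that optical quality is similar across groups.

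Why would radiation affect the view at all? Nobody knows for certain. A change in the plastic or cement is one guess. A change in the bone or underlying tissue is another, and in that case later implantation might offer incomplete protection.

As you want a baseline, run the small test and let it choose. If all windows remain clear, keep your design. If both groups cloud equally, fix the preparation. If exposed windows fare worse, implant after irradiation and use separate controls.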